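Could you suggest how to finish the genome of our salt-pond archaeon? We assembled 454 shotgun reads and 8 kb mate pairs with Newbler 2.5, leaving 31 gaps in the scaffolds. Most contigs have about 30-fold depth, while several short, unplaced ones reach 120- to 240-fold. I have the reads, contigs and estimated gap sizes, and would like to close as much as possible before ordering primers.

Those deep contigs probably represent repeats with four to eight copies, so each may fill several gaps.

Search the 1,000 bases bordering each gap against all contigs with BLASTN, on both strands. As working cutoffs, use identity above 95% and an E-value below 1e-10, judged on the aligned segment alone.

Most importantly, keep correctly oriented hits that extend into the gap even if the repeat's tip fails to align. A collapsed repeat can end in sequence from just one of its loci, so requiring end-to-end agreement discards true bridges at the others. There is no established limit on tip length. Inspect each tip and see whether it matches another gap's flank.

Continue searching from each added contig until the sides meet, allowing repeats to be reused. Trim disagreeing repeat tips, retain the unique flanks, and only then build the consensus. Count overlaps once, because concatenating Newbler contigs can duplicate hundreds of bases.

Finally, compare each fill with its gap estimate, remap the pairs, and revisit joins below about fivefold depth. Ribosomal operons and long arrays of short repeats may still need PCR.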